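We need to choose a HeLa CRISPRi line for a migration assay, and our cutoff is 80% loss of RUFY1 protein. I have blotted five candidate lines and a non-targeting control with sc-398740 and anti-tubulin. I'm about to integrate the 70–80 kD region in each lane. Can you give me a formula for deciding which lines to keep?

Narrow that region to the 80 kD band first. In HeLa, sc-398740 also recognizes something unrelated at the short isoform's position, 70 kD. It persists through knockdown, so including it could make you discard well-silenced lines.

Using background-corrected intensities, calculate R = S₈₀ / S_tubulin, then percent loss = 100 × (1 − R_candidate / R_control). Keep lines reaching 80%, and record this as depletion of long-isoform RUFY1. The cross-reaction is not widely replicated, so check it in a confirmed knockout if you can.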